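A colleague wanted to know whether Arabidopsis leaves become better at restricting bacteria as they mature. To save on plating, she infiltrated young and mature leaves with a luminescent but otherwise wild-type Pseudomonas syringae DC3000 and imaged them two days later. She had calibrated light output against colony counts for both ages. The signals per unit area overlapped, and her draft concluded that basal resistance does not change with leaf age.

Her imaging supports only equal growth of this strain. DC3000 makes coronatine, which can hide resistance differences, probably by suppressing salicylic acid defenses inside the leaf. She should infiltrate a coronatine-deficient mutant alongside its parent, plating both if the mutant lacks the reporter. For each strain, she should subtract mature from young mean log₁₀ loads at 48 hours, then test the age × strain interaction. Extra growth in young leaves with the mutant alone indicates mature resistance that the wild type overcomes. Findings vary between labs, so her own plants must settle it.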